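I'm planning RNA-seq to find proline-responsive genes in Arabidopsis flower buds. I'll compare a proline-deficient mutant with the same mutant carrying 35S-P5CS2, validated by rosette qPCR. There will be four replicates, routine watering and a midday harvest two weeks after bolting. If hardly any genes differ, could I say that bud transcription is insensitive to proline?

Best answer: You validate in one organ and sample another, weeks later. When a manipulation wears off over such an interval, you end up comparing two controls. This construct can apparently be silenced around flowering, taking proline down to the mutant's level. Similar transcriptomes might just mean similar proline, and you would miss the responsive genes.

Hunting for a stable line may leave you empty-handed. Instead, give 100 mM NaCl twice weekly from the onset of flowering, which can replenish floral proline without noticeably increasing pollen defects. The evidence is narrow and the reason unknown, so measure proline in at least three inflorescence samples per group, including unstressed wild type as the target. Salt changes transcription itself, including that of native P5CS1. Make your main contrast salted transgenic against salted mutant, using buds formed during treatment, and sequence only after confirming that their proline differs.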